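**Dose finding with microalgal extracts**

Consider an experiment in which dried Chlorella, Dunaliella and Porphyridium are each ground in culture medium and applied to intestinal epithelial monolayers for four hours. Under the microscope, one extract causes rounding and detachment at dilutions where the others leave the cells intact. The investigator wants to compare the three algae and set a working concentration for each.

Much of this damage may come from material that washes off, possibly growth-medium salts. Grinding dissolves it into the extract beyond the reach of filtration, and normal osmolality does not exclude it. Therefore, suspend each powder at 10% w/v in isotonic medium, pellet gently, repeat, and only then resuspend and disrupt. Titrate alongside unwashed extract and dose below the washed limit. Tolerance may double or rise a thousandfold, and differences between species may vanish. Because the cause remains unconfirmed, test the washes for toxicity and for lost protein and pigment.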